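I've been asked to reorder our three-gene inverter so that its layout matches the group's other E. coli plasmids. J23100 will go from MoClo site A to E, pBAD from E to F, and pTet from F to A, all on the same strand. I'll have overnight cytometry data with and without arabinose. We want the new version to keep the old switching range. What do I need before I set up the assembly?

My first instinct is to reuse the parts as they are, but each promoter will get a different four-base scar just upstream. That can change expression more than tenfold. Of the four standard sites, E is the worst for J23100 and F the worst for pBAD. Altered polymerase contact is a plausible reason, though unproven, and I don't need to settle it.

What I need is a screened spacer for every promoter. Even pTet gets one, since insulating it helps the circuit although it barely shifts alone. Designing a neutral-looking spacer won't do, as those can agree in reporters and still leave a circuit unreliable.

I'll take targets from reporters in the current positions, then put 36 random bases between scar and promoter by inverse PCR and blunt ligation. About two 96-well plates per promoter will go through the cytometer, with pBAD and pTet read induced and uninduced alongside their regulators. After retesting and sequencing the matches, I'll assemble with those parts and measure the reordered inverter against the old one.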